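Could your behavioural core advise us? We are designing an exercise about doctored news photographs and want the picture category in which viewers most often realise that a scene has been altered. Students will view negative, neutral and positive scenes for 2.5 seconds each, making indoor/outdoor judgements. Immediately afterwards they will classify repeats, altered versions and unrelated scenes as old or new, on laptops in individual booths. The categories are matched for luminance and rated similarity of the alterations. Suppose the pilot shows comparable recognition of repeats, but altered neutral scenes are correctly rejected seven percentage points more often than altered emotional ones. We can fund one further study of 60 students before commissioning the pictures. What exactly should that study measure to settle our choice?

Your pilot counts an altered scene as correctly rejected whenever someone answers "new". That answer can come from a student who notices the change or from one who does not recognise the scene at all. Only the first has realised that the picture was altered.

The second route could be large. If repeats are recognised 80% of the time, roughly a fifth of altered scenes might be rejected through forgetting alone, about three times your category difference. Comparable recognition of repeats argues against neutral scenes simply being forgotten more, but it does not settle what happens with imperfect matches. An altered neutral scene may feel unfamiliar, while an altered emotional one is recognised and called "old" despite a noticed discrepancy. If that happens on just one trial in ten, it could reverse your ranking.

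Luminance and rated similarity are already matched, so I would not spend the study on them. Two and a half seconds allows several fixations, and the indoor/outdoor task treats all categories alike. Keeping those conditions also preserves the link to your pilot. Repeating the old/new test, however, would only measure the same ambiguous quantity more precisely, and confidence ratings would not separate the two routes.

With 40 altered scenes per category, each student's difference between categories carries about eleven points of sampling noise, which falls to about one and a half across 60 students. Variation among people and pictures might double that. A seven-point advantage should therefore have a fair chance of showing, while a two-point one would not.

I would have students answer "same", "altered" or "new", and choose the category with the highest rate of "altered" responses to altered scenes, minus that response's rate for exact repeats. This subtraction discounts general suspicion of a category. Rotate scenes through the test conditions across students, and check that "altered" responses to unrelated scenes do not account for the winner's lead. I am confident this measures what you need, but I would not yet bet on neutral winning.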